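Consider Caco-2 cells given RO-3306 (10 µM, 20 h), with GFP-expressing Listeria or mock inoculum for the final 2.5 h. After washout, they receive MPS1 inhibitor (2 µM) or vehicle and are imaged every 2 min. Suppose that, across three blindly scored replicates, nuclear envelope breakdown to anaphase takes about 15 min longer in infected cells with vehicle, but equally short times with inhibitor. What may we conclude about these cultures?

RO-3306 holds cells in late G2 by inhibiting CDK1, so washout releases a wave of mitoses. MPS1 is needed for the spindle assembly checkpoint, and inhibiting it lets anaphase begin regardless of kinetochore attachment. A delay imposed by the checkpoint should therefore vanish with the inhibitor, whereas one arising independently of it should persist.

Could the 20 h arrest have produced the difference? It may shift mitotic timing, but mock and infected cells had the same arrest and washout, and the bacteria arrived only after most of it had passed. Any such shift is in both groups, leaving infection as what distinguishes them. Timing from nuclear envelope breakdown also excludes any lag in entering mitosis. The 15 min difference spans seven or eight frames and was scored blind across three replicates, so it is well resolved.

We may conclude that Listeria infection prolongs mitosis by about 15 min in these synchronised Caco-2 cultures, and that the delay requires MPS1 activity, as expected if the spindle assembly checkpoint is holding back anaphase.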